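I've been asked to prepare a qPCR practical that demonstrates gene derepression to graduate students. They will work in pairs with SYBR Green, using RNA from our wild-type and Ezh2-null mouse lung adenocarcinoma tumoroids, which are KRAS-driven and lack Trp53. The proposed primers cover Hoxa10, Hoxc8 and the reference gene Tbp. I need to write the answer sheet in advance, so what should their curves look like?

I'm about to predict a result for one kind of culture from what is familiar in another. That is risky with a deleted repressor, because its targets need not all come free together. Which ones do can vary with the state of the cells, probably according to how much silencing they can still maintain.

My instinct is to write that Hox curves come up earlier in the knockout, and for these cells in monolayers that would be reasonable. But the class gets tumoroid RNA. They would see late or absent amplification in both genotypes, and my sheet would tell them that they had botched the plate.

In this model, Hox genes stay off in null tumoroids, just as they do in tumors. The tumoroids lose most of their H3K27me3 peaks, but keep those at Hox and other master-regulator promoters, which is the likely explanation. The genes to watch are lineage genes that shed the mark.

So I'll add Foxp2 primers and try the plate myself beforehand. The sheet will predict an earlier Foxp2 curve in the knockout, relative to Tbp, and no meaningful Hox signal in either sample. I'll supply EZH2 and global H3K27me3 blots as proof of deletion, and tell students to enter "unexpressed" for silent genes without calculating a ratio.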